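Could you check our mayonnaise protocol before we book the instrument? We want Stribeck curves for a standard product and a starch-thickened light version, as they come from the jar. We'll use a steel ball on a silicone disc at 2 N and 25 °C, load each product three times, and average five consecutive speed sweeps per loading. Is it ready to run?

Averaging five passes assumes that the material is the same on the fifth as on the first. When a measurement is forceful enough to rearrange a delicate structure, each pass inherits the damage from those before, and the average describes a mixture of states.

Processed cheese spreads show this kind of drift in soft contacts. Later sweeps tend to give a lower, narrower friction peak at low speed, probably because droplets fuse into a persistent layer of fat, and the fall varies with formulation. Mayonnaise is also a semi-solid emulsion, so I suspect the same, although its different emulsifiers and your different surfaces mean that it needs checking. If it happens, you will understate friction and may misjudge the gap between your products.

Change the analysis before you run. Take a fresh aliquot for each loading, rest each for the same time, and don't run in with mayonnaise present. Record three ascending sweeps and average across aliquots separately for each sweep number. Use the mean first sweep to represent the product from the jar.

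Then calculate each aliquot's fractional fall in peak friction, (μ₁ − μ₃)/μ₁. A small fall, a steady peak width and no local dip in the first sweep would suggest a stable emulsion. If friction does fall, repeat with a stable Newtonian oil on fresh surfaces. Similar drift there would mean that you should condition and clean the surfaces before loading mayonnaise.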